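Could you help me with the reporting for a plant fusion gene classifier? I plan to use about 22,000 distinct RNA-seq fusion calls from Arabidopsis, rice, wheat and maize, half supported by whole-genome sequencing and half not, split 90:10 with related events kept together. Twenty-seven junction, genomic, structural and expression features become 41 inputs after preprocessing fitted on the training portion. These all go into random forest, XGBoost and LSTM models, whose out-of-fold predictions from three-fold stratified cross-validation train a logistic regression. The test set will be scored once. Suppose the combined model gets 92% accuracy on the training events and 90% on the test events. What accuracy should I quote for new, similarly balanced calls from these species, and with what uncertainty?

In a stacked classifier, the logistic regression learns how much to trust each base model from predictions on events that model did not train on. The test set then measures the whole pipeline on events that influenced neither preprocessing nor fitting. Keeping related events together stops near-duplicates from flattering that score.

You might wonder whether the weaker of the 41 inputs encourage overfitting. With about 19,800 training events, you have nearly 500 per input, and tree ensembles tolerate weak features well. The two-point gap between training and test accuracy is also modest. Most importantly, any cost of those inputs is already included in the test score, so there is no reason to prune them or discount the result.

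Quote 90%, with a 95% confidence interval of about 88.7% to 91.3%. For 2,200 test events, the standard error is √(0.9 × 0.1 / 2,200), or about 0.64 percentage points. That calculation treats events as independent. If many fall into related groups, bootstrap the test predictions by group and report that interval, which will probably be somewhat wider. The 92% describes fit to the training data and should be labelled that way.

You could write: "The combined classifier distinguished fusion calls with and without whole-genome sequencing support with 90% accuracy (95% CI approximately 89–91%) on a balanced, held-out set of about 2,200 calls pooled from Arabidopsis, rice, wheat and maize."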